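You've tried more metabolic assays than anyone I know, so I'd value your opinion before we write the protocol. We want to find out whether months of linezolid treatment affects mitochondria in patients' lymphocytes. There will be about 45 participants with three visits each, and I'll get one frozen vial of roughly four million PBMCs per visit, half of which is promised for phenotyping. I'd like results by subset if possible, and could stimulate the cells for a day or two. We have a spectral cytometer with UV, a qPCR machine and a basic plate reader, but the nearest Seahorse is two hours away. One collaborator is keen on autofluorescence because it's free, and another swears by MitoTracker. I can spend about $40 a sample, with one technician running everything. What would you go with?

I'd use intracellular flow cytometry for MT-CO1, relative to a nuclear-encoded mitochondrial protein such as SDHA. Linezolid inhibits mitochondrial translation, so that ratio tests its mechanism directly, and gives subset results from two million cells. Autofluorescence is dim in lymphocytes and sensitive to thawing, while MitoTracker reflects mass or potential, which can look normal despite impaired translation.

1. Thaw each participant's three visits together, with an aliquot of one reference donor in every batch. Your 135 samples make about twelve runs.

2. Stain one million cells with a fixable viability dye, CD3, CD4, CD8, CD19, CD56, CD14, CD45RA and CCR7. Sharing the phenotyping panel could save cells and money.

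3. Fix in 2 to 4% formaldehyde for 15 minutes, permeabilize and stain with titrated, directly conjugated antibodies. Compare saponin with 0.1% Triton in the pilot.

4. Stimulate about half a million cells with CD3/CD28 for 48 hours and repeat the stain. Activation demands new mitochondrial protein, but cells may recover once out of the drug, so keep this secondary.

5. Pellet any remainder for mtDNA copy number by qPCR, which helps distinguish blocked translation from DNA depletion. Wash out platelets first, since they inflate it.

Before committing, grow stimulated healthy cells for four to six days with and without about 10 and 30 µg/mL linezolid, then freeze and thaw them. MT-CO1 should fall while SDHA holds. If flow cannot resolve that, use an ELISA or western blot for the same pair, giving up the subsets. Seahorse is only worth the trip for a small functional substudy with extra blood.

If your collaborator adds autofluorescence, a higher FAD/(NAD(P)H + FAD) ratio need not mean better respiration, since chronic defects can keep NAD(P)H near resting levels in activated lymphocytes. That may not hold for linezolid, so check resting and stimulated live pilot cells at a fixed glucose concentration. A blunted NAD(P)H rise after oligomycin, relative to untreated controls, suggests impaired respiration.

With titrated antibodies, $40 a sample is realistic, though price the stimulated tube before promising it. Make the primary endpoint the within-person change in the unstimulated T cell MT-CO1/SDHA ratio, ideally from a pretreatment visit, and record linezolid troughs and lactate so you can relate it to exposure and toxicity.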